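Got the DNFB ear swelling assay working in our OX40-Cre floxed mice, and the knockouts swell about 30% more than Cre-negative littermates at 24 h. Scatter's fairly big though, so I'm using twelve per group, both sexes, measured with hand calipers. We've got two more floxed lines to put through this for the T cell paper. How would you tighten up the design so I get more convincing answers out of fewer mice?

First establish that the effect comes from T cells. OX40-Cre also recombines in epidermis and hair follicles, so the extra swelling could come from keratinocytes, and littermate controls can't tell you. Alleles differ in sensitivity, so measure deletion in sorted keratinocytes and T cells from each line. If keratinocytes are spared, intact mice will do. Otherwise, put knockout or control marrow into irradiated, congenic Cre-negative hosts, wait eight to twelve weeks and confirm chimerism before sensitising. A T cell effect should follow the donor. Wild-type marrow into knockout and control hosts tests the skin's contribution.

Next tackle measurement noise, since hand calipers compress the ear by an amount that depends on the operator. Cutting the standard deviation by 30% roughly halves the mice needed.

- Use a constant-force thickness gauge under brief isoflurane, with one blinded operator averaging three readings at the same spot. Keep ear punches and tags away from it.
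- Measure both ears before challenge, and subtract the vehicle ear's change from the DNFB ear's change.
- Pipette fresh DNFB in fixed volumes, typically 10 microlitres per ear face. If controls swell near maximally, pilot 0.15 to 0.2% to leave room for an increase.
- Use co-housed littermates aged eight to twelve weeks, or age-matched chimeras. Keep both sexes, but include sex and experiment in the analysis so they don't inflate the error.
- Read at 24, 48 and 72 hours, choosing the primary endpoint beforehand. Terminal ear punch weights provide an independent check.

Then power the new lines on the improved scatter. For a 30% difference at 80% power, you need about eight per group if the standard deviation is 20% of the control mean, and five or six at 15%. Split these across two runs.

Include one Cre-only comparison (as marrow donors, for chimeras), which can serve all three lines if their backgrounds match. OX40-Cre disrupts one OX40 copy, and Cre-negative littermates don't control for that.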